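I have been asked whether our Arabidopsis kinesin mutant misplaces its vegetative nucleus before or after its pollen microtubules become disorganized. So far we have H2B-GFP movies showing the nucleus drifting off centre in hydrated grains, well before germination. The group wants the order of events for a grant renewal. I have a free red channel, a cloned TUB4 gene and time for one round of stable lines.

Ordering these events requires visible filaments in grains. Tagged tubulins stay largely diffuse there, even pollen isoforms under native promoters in their own mutants, and EB1 fusions fail too. I could mistake that haze for disorganization.

I'll use LAT52::mCherry-MBD, the N-terminally tagged MAP4 microtubule-binding domain, which labels grains and tubes. I'll choose a moderate homozygous line, confirm normal germination, growth and fertility, and cross it into the mutant. Results are mixed between labs, so before timing anything I'll check both stages against wild-type anti-β-tubulin staining and reject lines with excess bundling.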